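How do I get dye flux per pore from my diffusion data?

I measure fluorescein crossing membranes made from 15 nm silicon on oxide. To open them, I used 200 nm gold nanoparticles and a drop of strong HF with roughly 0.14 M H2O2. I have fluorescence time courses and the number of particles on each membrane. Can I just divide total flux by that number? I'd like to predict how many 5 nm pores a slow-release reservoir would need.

That division won't give you the flux through a 5 nm pore, because your openings may be long slits. With peroxide near your level, big gold particles skate through a thin film on oxide, however favorable the HF ratio looks by bulk standards. The width stays under 10 nm while the length can reach micrometers. One such slit could carry far more dye than a round pore, so you would design a reservoir with too few pores.

Make a new batch at about 20 mM H2O2 in 19 M HF. Don't simply dilute your old bath, since the acid needs to stay strong. Use freshly mixed water, 49% HF and 30% H2O2, 160:320:1 by volume, for around 60 seconds with the backside oxide protected. Stick to 10–20 µL drops and full HF safety procedures, as minor skin contact can kill.

The recipe isn't broadly validated, so scan several micrometers at a time by SEM and halve the peroxide if you find slits. Then repeat your assay and divide by the number of circular oxide undercuts, confirming pore size by TEM.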